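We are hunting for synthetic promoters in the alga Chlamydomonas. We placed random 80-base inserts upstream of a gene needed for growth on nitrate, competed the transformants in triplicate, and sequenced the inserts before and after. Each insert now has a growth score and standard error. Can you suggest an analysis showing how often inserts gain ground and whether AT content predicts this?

Sort the inserts into families first. Copying errors can spawn near duplicates that satisfy read thresholds in every culture. Counted separately, one lineage might cast a fifth of the votes, skewing both answers and feigning precision.

Measure pairwise edit distances and connect any inserts closer than a cutoff, chosen where the connected groups remain stable. Inspect their sizes to learn whether your pool is affected. From each, retain the insert with the smallest error, regardless of score. Estimate the share significantly gaining, its interval and the AT trend from that reduced set.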